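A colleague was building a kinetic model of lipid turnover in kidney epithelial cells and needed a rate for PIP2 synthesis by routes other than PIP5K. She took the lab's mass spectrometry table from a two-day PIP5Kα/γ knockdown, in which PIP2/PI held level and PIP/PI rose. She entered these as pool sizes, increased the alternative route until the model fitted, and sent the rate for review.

The fitted rate may describe compensation that never occurred. Viable cells can lose PI after this knockdown, though how commonly is unknown. That would disguise falling PIP2 and create an apparent PIP buildup. Before fitting, compare PI against its internal standard in identically seeded cultures, allowing for cell number, and require a confidence interval excluding any shift that would matter. Otherwise, recalculate the pools using independent input measurements. If these are too imprecise, leave the rate undetermined and collect 30-minute inhibitor dose responses, confirming steady PI there too.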